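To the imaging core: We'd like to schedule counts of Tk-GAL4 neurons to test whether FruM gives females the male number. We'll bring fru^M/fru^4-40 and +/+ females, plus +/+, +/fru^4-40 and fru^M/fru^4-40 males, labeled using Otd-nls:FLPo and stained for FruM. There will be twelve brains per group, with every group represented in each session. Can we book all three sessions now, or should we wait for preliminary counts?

Drift between sessions is the usual concern, and spreading each group across them deals with it.

Before committing time, we also check whether a supposedly transformed group can be expected to be fully transformed, since that can depend on both alleles at a locus. With fru^M opposite wild-type fru, these neurons are incompletely specified, for reasons still unclear, and a whole booking could be spent underestimating what FruM does.

Your females, however, carry fru^M over fru^4-40, the very combination known to give male cell number and gross morphology. Your recombinase also leaves the locus alone. There is no heterozygote shortfall to size up first, and no stock to rebuild.

Please book all three sessions, with four brains from each group per session, and compare counts across the five groups by ANOVA with Tukey's test.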